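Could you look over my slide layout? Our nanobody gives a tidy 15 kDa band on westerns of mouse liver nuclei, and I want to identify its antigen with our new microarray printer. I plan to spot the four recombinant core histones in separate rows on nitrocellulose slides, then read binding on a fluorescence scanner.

Print assembled H2A–H2B dimers and H3–H4 tetramers too, matching each subunit's amount to its solo spot. Your tidy band leaves open an epitope that requires two histones, since neighbors on a blot can apparently pair up again after the detergent washes out. Separate spots prevent that, so every row could stay dark.

Should only a complex fluoresce, blot its subunits separately, overlay each with partner or buffer, wash and probe. Binding should require the partner. Then check by ELISA that the complex binds your nanobody while the free subunits do not.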